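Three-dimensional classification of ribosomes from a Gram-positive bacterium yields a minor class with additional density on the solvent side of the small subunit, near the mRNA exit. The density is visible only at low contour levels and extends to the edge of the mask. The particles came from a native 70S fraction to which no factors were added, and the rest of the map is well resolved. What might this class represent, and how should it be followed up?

This is most likely a hibernating 100S dimer, with the second ribosome cut off by your mask. In many Gram-positive bacteria, long-form hibernation promoting factor (HPF) joins two small subunits near uS2 and the mRNA exit. The joint adopts several conformations, which weakens the density. Dimers can enter a 70S fraction through peak overlap, but even a clean cut from exponential cells may contain many. This is probably because HPF is itself a dimer, so a 70S carrying it can capture a vacant ribosome after fractionation.

The next candidates are an mRNA-linked disome and chance contact between crowded particles. If the density proves compact, consider bS1, particularly in Actinobacteria, although it is generally not stably bound in Bacillus and its relatives.

I'd follow up in this order, starting with the existing data:

1. Inspect the decoding region of this class. The HPF N-terminal domain lying across the small subunit's A and P sites supports hibernation, whereas mRNA and P-site tRNA favor a disome. Check the main class too, since monomers can carry HPF.

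2. Re-extract the particles, binned, in a 700 to 800 Å box centered on the extra density. Run 2D classification and ab initio reconstruction with several classes, a wide mask and no symmetry, looking for a second small subunit.

3. Map the particles back onto the micrographs. True partners share a reproducible 30S to 30S contact, with some rotation about it, whereas chance neighbors vary. Hand-count pairs and singles in a subset, since classification can leave dimers in the main class. The count describes the grid and may not reflect the cell.

4. If a partner appears, remove duplicates so that both halves of one dimer don't inflate the FSC, then refine the interface locally. If none appears, use focused classification without alignment around the exit site.

5. Check the sample by mass spectrometry for HPF and bS1, and run a gradient with and without mild RNase. Ordinary disomes collapse to 70S, while 100S dimers persist. Collided disomes can also resist, but they carry tRNAs. Loss of the class in an hpf deletion strain would be the strongest confirmation.

If you only need the 70S structure, you can exclude this class and carry on. If you plan to add mRNA and tRNA later, harvest earlier and salt wash the ribosomes, because HPF competes for their binding sites.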